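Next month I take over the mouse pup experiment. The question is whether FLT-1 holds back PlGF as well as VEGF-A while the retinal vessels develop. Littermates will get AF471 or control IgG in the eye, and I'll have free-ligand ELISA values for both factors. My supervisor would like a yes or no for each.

A quick "no" for unchanged PlGF could confuse failed release with an absent pool. AF471 reduces retained VEGF-A signal on preloaded mouse FLT-1-Fc, but PlGF-2 signal holds steady. I can't yet say whether receptor or plate is holding it.

I'll give receptor-Fc and Fc-only wells each ligand first, then eye-level antibody or isotype with ligand still present. After washing, I'll subtract Fc-only signal. A ligand that mostly comes off can be judged from the pups. For one that doesn't, I'll try removing the receptor or measuring complexes before answering.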